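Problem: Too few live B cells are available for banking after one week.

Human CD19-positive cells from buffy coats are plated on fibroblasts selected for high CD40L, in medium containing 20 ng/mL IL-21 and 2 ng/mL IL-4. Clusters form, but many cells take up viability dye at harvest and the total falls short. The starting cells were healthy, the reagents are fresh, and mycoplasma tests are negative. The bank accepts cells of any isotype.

Likely cause: IL-4 can impair survival in this system at just 1 ng/mL, particularly on high-CD40L feeders. Boosting CD40L further may therefore backfire, and merely halving the IL-4 may leave the problem intact.

Remedy: Remove IL-4 completely and retain IL-21. Your existing feeders can stay, provided they do not secrete IL-4. If a later project requires IgE, restore a little IL-4 and use a generous layer of low expressers to protect early growth.

Check: Generality across feeders and donors is uncertain. Split several donors between the old and new media and compare absolute live B-cell counts.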